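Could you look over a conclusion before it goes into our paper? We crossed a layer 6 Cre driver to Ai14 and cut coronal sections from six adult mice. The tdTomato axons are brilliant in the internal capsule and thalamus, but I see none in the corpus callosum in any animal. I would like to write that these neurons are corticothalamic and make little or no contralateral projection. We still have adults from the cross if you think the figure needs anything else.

That sentence could deny a pathway that exists. Reporter labeling can be strong enough to show packed thalamic bundles yet too weak to show thin, scattered axons, so your bright internal capsule is no sensitivity control for the callosum. Both hemispheres are also red, which hides incoming branches among local ones. All six mice share these limitations.

Use your remaining adults as follows.

1. Inject a strongly expressing, green, Cre-dependent virus into one hemisphere only. This matters most, because it gives you bright axons against an opposite cortex with no green cells of its own. Start with 200 nL of AAV2-CAG-Flex-ArchT-GFP, which labels membranes, and wait three to four weeks.
2. Include large injections, and record each animal's result beside its injection size. An empty callosum after a small injection says little.
3. Cover motor, somatosensory and visual cortex in separate mice, since crossing axons may be easier to find from some areas.
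4. Image serial sections through both the callosum and the opposite cortex, beginning at the mirror image of the injection. You may find branches there without catching the midline crossing.
5. Confirm that the green cell bodies are tdTomato-positive and confined to layer 6 on the injected side. Otherwise, the axons could belong to other neurons.

For now, write: "We detected no tdTomato-labeled callosal axons. Because this reporter can miss projections, a contralateral projection is not excluded." If the virus also shows nothing, list the areas and injection sizes tested. A firm claim of absence deserves an independent method, such as reconstructing single axons labeled with biotinylated dextran amine.

The evidence for such misses is narrow and does not tell us how often they occur. Your reading may hold, and comparing red with green in the same brains will test it.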